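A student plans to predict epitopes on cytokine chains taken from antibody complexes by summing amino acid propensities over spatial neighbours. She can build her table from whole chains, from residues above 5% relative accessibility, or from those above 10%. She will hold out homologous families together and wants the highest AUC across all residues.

**How should she expect the options to rank?**
Whole chains come first. With propensities alone, the 5% threshold loses a few hundredths of AUC, and 10% loses nearly a tenth.

**Would a refitted exposure term make them equivalent?**
No, recovery is incomplete. Lost surface-versus-core information is the probable cause of the drop, while a smaller training sample might explain the unrecovered portion.

**What should she calculate?**
She should take log(epitope frequency / background frequency) for each amino acid, using all non-epitope training residues, buried or exposed, as background.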